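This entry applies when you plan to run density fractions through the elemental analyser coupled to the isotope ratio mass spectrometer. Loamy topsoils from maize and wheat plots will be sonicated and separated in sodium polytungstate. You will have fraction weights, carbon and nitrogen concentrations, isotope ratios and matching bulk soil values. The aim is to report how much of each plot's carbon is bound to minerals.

1. Assay the polytungstate powder for carbon and nitrogen, because some will stay in your sample. If it contains nitrogen, try a low-nitrogen grade.
2. Ask the operator whether the instrument tolerates the salt.
3. Draw the liquid off the heavy fraction and do not rinse. Three water washes remove about a tenth of a topsoil's total organic carbon, anywhere from almost none to a fifth. The loss varies between soils, so identical rinsing still distorts comparisons.
4. Dry, weigh and homogenise the fraction with its salt. Remove any carbonates by acid fumigation in a fume hood.
5. Multiply carbon concentration by fraction mass and divide by starting dry soil mass. Include the salt in both concentration and fraction mass, so that its dilution cancels.
6. Compare the summed pools with bulk carbon, expecting a modest shortfall.
7. Check nitrogen recovery separately, even with a clean reagent, because omitting the rinses does not fix that budget.

If the isotope run needs salt-free material, wash a separate portion for it. Report carbon amounts from the unwashed portion.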